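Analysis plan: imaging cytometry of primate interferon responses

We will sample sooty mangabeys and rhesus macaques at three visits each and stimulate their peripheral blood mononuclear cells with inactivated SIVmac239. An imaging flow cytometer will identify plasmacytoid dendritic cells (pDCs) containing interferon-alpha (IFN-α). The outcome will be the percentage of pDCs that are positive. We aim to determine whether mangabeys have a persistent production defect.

The usual first approach would be to batch the day's blood, allow many hours of stimulation before blocking secretion, and treat dim cells as poor producers. However, IFN-α mRNA in these cultures is up several hundredfold by 2 hours in both species. It then declines in mangabeys, while in macaques it peaks near 4 hours and stays elevated. Imaging cannot count cytokine that has left a cell, and repeat visits would only repeat any handling bias.

1. Handling. Cells will be isolated and stimulated promptly, with intervals recorded and matched across species and visits. This takes priority because a few hours' delay may sharply reduce mangabey pDC responsiveness. The support is anecdotal, but the precaution is inexpensive.

2. Culture. We will use 3 µg/ml inactivated virus, unstimulated controls, and 10 µM CL097 as a positive control. Brefeldin A will be added at 10 µg/ml after 2 hours, with staining at 18 hours. Early addition appears more sensitive in both species, pending a proper test. We will not assume that it benefits mangabeys more.

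3. Estimation. We will subtract background and compare species, treating visits as repeated measures within animals. We expect a gap even with this schedule, with roughly 40% of mangabey pDCs and two-thirds of macaque pDCs staining.

4. Follow-up. Weak staining will trigger an mRNA time course, which can establish induction but not protein production. Draws from several animals per species will also be split between immediate and 4-hour-delayed processing, with each portion blocked at 2, 4 or 8 hours. A condition counts as better if staining increases and background does not.

5. Decision. We will retain the early block if later ones cost signal in fresh cells. If only processing delay matters, we will use our standard block time and enforce rapid handling. We will declare a defect only if responses remain weak across animals in promptly processed cells at the best block time.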